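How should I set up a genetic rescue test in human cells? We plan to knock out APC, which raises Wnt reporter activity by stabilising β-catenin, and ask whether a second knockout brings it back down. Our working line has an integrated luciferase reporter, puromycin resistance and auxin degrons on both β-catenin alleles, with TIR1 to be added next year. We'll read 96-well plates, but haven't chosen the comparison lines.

Best answer: Your readout depends on a protein that has itself been edited. Appending anything may lower a protein's level, and this can be invisible at rest yet limiting once a mutation drives the pathway hard.

If that happens to β-catenin, the APC knockout will signal less than it should. A quiet double knockout could then be credited to your second gene when the tag did some or most of the work.

Your fusion may be harmless. However, a degron can cost a protein about ninety percent of its abundance without auxin or TIR1, scarcely affecting normal cells while suppressing a mutant, so sharing it among lines doesn't cancel it. Compare the parent, each single knockout and the double in both tagged and untagged cells, using independent clones. Blot matched, uninduced cultures with anti-β-catenin. Measure the second knockout against the APC knockout of the same background, and give it sole credit only if rescue survives without the tag.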